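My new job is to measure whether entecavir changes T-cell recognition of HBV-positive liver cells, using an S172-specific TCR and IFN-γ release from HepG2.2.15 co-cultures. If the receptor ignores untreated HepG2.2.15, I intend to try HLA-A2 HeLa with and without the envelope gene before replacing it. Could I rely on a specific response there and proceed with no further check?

For keeping the receptor, yes. That response shows recognition of processed envelope, and an S172 TCR can miss HepG2.2.15 yet kill infected HLA-A2-expressing HepaRG.

For the drug experiment I need one more step, because HeLa cannot establish what liver cells present. Without a response to untreated liver cells, I could never see a drug reduce it, and might wrongly report no effect.

In that event I will keep the TCR, compare infected with uninfected HLA-A2 HepaRG, and start the entecavir series there once I have a clear infection-dependent baseline.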